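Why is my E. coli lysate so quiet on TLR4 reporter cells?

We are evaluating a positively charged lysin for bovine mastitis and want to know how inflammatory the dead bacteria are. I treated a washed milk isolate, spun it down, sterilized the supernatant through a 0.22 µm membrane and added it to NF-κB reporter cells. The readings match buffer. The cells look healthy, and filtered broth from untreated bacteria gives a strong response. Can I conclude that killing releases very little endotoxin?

Not yet, because the activity may have stayed on your membrane. Cationic lysins are thought to clump lipopolysaccharide, peptidoglycan and DNA into particles that even a low-binding filter would catch. Your broth control contains no lysin, so it cannot rule this out.

Repeat the experiment with a dose and exposure that kill the entire inoculum. Save some whole lysate, spin the remainder briefly, and filter only half of the supernatant. Neutralize residual enzyme in an aliquot of each fraction, spread 100 µL on agar, and require no colonies after at least a night at 37°C. Then assay matched dilutions of all three, with antibiotics active against your isolate, a lysin-only control and a viability measurement.

Express readings as fold over vehicle. If the unfiltered supernatant is clearly active and within the linear range, the share lost is (unfiltered fold − filtered fold) / (unfiltered fold − 1). Check the spin likewise, and trust the less processed fraction wherever activity drops.

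The aggregate explanation is unproven and the evidence is narrow, so let this pairing tell you how your enzyme behaves.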